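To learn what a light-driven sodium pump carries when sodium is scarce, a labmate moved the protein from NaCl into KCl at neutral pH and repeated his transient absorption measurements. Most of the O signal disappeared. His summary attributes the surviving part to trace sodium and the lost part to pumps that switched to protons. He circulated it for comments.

Neither assignment follows from this exchange. In KR2, potassium at around 100 mM is a weak substrate and gives a small O signal that 1 mM sodium alone scarcely produces at neutral pH. His replacement salt could therefore be generating the surviving part.

He should measure the residual sodium and make a potassium-free buffer containing that same amount, using non-transported N-methyl-D-glucamine to match ionic strength. With pH held equal, any excess signal in KCl points to potassium. A potassium titration at fixed sodium checks the assignment, and whole-cell voltage clamp with those cations inside tests whether they are pumped.

The lost part does not count proton pumps, because O amplitude can shift without a corresponding shift in transport. He should instead record stationary current at low sodium while varying intracellular pH from 6 to 9, including a known proton pump as a control. A flat response argues against protons, although uptake with very high affinity would escape this test.

The evidence rests on one pump and varies between labs, so he should check both points in his protein.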